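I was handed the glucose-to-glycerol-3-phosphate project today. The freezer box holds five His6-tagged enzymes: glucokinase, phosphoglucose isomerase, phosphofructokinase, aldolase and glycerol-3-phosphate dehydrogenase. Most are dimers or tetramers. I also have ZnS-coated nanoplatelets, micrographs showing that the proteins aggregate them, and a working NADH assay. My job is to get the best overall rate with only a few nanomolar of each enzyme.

My instinct is to make one five-enzyme mix and drop the platelets in. But these proteins are themselves the cross-linkers, and they grab the surface fast and barely let go. Whatever arrangement forms first is probably the one I am stuck with. I should expect reaction order to give the best flux, a single mix something less, and reversed order the poorest.

So tube A gets buffer and platelets, then glucokinase, isomerase, phosphofructokinase, aldolase and dehydrogenase. After each one, I will mix gently and set a 10-minute timer.

Tube B gets the same sequence, except that a fifth of the platelets goes in ahead of each enzyme, with every addition 10 minutes from the last. New surface helps on quantum dots, presumably by taking up more protein. On platelets it is only a reasonable bet.

Other labs have had uneven success, and the neighbor picture is unverified, so I need my own evidence. Tube C will be the single mix, and tube D will have no platelets. I will make three of each, with equal enzyme concentrations and an equal final incubation, before adding glucose and cofactors. The shaker stays off, and the best early rate wins.

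Next I will hold the enzymes steady and scan platelet concentrations around 1 nM, watching for a decline if big aggregates fall out. I will set enzyme ratios from a simulation using constants measured on platelets, since solution values may no longer apply.

To see whether intermediates are really being passed along, I will extrapolate the straight part of the product trace to the time axis. Without channeling I expect τ = Σ Km,j/(Vj − v0), using glucokinase's rate as v0 and each downstream Michaelis constant and maximum rate, as long as every Vj exceeds v0. I am looking for a shorter lag, resistance to a free enzyme competing for glucose-6-phosphate, and a slower rate when separately loaded platelets are pooled at the last moment.

If a weakly driven step is starved well below its Km, my fallback is to break the cascade there and give the purified, concentrated intermediate to a second batch of clusters.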